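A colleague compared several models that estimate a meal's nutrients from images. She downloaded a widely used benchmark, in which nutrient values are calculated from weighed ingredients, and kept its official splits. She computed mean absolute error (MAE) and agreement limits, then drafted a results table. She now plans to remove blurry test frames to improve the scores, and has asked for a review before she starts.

The reference values deserve her time first. Discarding poor test frames is likely to gain a few percentage points at most, whereas a handful of mistyped weights can dominate the table. Whether cleaning training images helps is unsettled, and she would have to retrain to find out.

An inflated weight passes into every nutrient that ingredient supplies. If k of n labels are too high by a large amount E, MAE increases by roughly kE/n, while the residual SD goes from s to about sqrt(s² + kE²/n). Fewer than one bad dish in a hundred can therefore make the limits several times wider and make a sound model seem to underestimate. Wide use of a benchmark does not rule this out.

She should put the predictions aside and proceed as follows.

1. List the quartiles, SD and extremes of every target in each split. Flag physical impossibilities, such as a single serving of several kilograms, while accepting ordinary skew.
2. Set each ingredient against its typical portion, and verify that ingredients add up to the stated totals. Include dishes whose total mass looks normal.
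3. Open the images of flagged dishes. Change a weight only with independent evidence, such as an unmistakable decimal slip, and then recalculate mass and all nutrients. Preserve genuine large portions, omit irreparable dishes from the corrected version, and keep a log.
4. Evaluate the unchanged predictions twice. Taking d as prediction minus reference, compute MAE as mean(|d|), percentage error as 100 × MAE / mean(reference), and Bland–Altman limits as mean(d) ± 1.96 × SD(d). Each version needs its own reference mean.
5. Present both results with the numbers corrected and omitted. The original connects to published work, and the corrected better describes accuracy.

Afterwards, she should check the plots for lone points that still control the limits, and examine dishes that nearly every model misses. These may contain unlisted ingredients or just be hard, so a large residual is never sufficient grounds for deletion. If the audit uncovers nothing, her present table stands.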